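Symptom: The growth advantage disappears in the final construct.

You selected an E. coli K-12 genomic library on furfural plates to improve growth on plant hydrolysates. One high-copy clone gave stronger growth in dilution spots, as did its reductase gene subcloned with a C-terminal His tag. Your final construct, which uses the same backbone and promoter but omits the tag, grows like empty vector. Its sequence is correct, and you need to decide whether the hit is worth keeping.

Keep the hit, because tolerance may require an altered protein end. If the library insert stops inside the reductase gene, translation adds vector residues, and a His tag can mimic that change. Agreement between those plasmids cannot show that extra normal enzyme helps.

Read both junctions of the original clone. If the native stop is missing, translate into the vector and note what was lost and gained. Rebuild that variant with your final construct's flanking sequences, and compare all versions on one plate. Credit wild-type dosage only if the complete, untagged gene works.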